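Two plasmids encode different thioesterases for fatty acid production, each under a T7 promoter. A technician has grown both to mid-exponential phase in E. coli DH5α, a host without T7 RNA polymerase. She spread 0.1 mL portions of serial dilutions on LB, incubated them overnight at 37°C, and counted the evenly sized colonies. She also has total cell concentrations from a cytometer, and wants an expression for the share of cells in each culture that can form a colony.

Suppose a culture contains T cells/mL, of which a fraction c can form colonies. Spreading v mL at dilution d, written as a fraction, deposits T × c × v × d such cells on average. If a share f of their colonies is visible at reading, the expected count is

N = T × c × v × d × f.

Solving for c requires knowing f. When cells are injured by a product they make, colonies can keep emerging for about five days, and f on the first morning can differ between similar strains. Those plates need recounting until the numbers level off.

Here, however, the host lacks the polymerase that reads the T7 promoter. The thioesterase genes are essentially silent, so there is no fatty acid overproduction to recover from. These are ordinary growing cells, as their uniform colonies also suggest, and f is effectively one by morning. Therefore

c = N / (0.1 × d × T).

She should apply this to her existing overnight counts, choosing plates with roughly 30–300 colonies. Further incubation is unnecessary.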